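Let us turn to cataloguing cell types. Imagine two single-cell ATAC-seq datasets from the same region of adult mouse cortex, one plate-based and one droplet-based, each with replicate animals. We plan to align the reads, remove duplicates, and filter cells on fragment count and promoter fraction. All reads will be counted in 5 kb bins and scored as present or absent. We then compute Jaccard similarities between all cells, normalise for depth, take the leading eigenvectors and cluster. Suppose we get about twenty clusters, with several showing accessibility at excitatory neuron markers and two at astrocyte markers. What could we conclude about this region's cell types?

Jaccard similarity measures the fraction of occupied bins that two cells share. Which bins are occupied depends on cell identity, but also on how the nuclei were prepared, tagmented and amplified. Plate and droplet protocols differ in background reads, fragment sizes and promoter enrichment, and counting all reads across the genome carries those differences into our matrix.

Does normalising for depth deal with this? It corrects for how many bins a cell covers, but leaves systematic differences in which bins are covered. Those differences are shared by every cell from a platform, so they can readily enter the leading eigenvectors and split one cell type in two. Nothing in our pipeline aligns the datasets, and replicate animals will reproduce their own platform's bias.

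We can conclude that excitatory neurons and astrocytes are present, but we cannot conclude that there are twenty cell types or two kinds of astrocyte. The astrocyte pair may well be one population measured in two ways, and the excitatory clusters probably mix real layer differences with platform duplicates.

We should label the cells in each cluster by platform and animal. If the two astrocyte clusters divide by platform, the split is most likely technical. We would then integrate the datasets, for example by applying Harmony to the eigenvectors, and cluster again, also analysing each dataset separately. Populations that recur across animals and both platforms, with their own marker accessibility, belong in our catalogue.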